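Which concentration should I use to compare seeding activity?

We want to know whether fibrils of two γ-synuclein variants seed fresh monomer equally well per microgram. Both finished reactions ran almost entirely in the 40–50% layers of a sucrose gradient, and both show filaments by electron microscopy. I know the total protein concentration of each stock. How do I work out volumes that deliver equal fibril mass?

Best answer: Most people would multiply total protein by the share in the bottom layers. However, dense oligomers can band there too, leaving you with less fibril than you intended.

First spin each stock in buffer without sucrose at 100,000g for 30 minutes, which leaves those oligomers suspended. Fibril concentration is total concentration minus supernatant concentration. Confirm that the pellet is fibrillar, resuspend it to the starting volume, and divide your desired seed mass by that concentration. Then run the supernatant on the gradient to learn what you removed, counting everything below the monomer zone as oligomer, even in 50% sucrose.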